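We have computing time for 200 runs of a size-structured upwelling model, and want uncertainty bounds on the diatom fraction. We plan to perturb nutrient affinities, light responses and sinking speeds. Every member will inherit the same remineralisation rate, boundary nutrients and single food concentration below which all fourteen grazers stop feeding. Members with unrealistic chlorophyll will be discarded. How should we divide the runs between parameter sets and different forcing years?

Before dividing them, consider what no member will vary: prey of all sizes become safe at the same food level. A blanket rule like that can hand the advantage to whichever competitor needs the fewest resources. Replication won't reveal a bias that every replicate carries.

For you, the stopping concentration probably shields the picoplankton, which already excel at nutrient uptake. The ensemble could cluster tightly around a diatom fraction that is far too low. Your filter wouldn't remove those members, because a shared refuge can yield realistic chlorophyll with diatoms the rarest group and small cells dominant right up to the shore.

Spend the first three runs on the form of the refuge. Coastal diatoms can dominate when larger grazers have higher thresholds, so set T = a·V^0.27 mmol C/m³, with V the grazer's volume in µm³, and drive ingestion by the preference-weighted food exceeding T. Run a = 0.012, a = 0.025 and your current version under identical forcing. The lower coefficient better fits the few feeding measurements available, and the higher favours larger plankton.

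Assess these against observed cross-shelf composition, succession and the carbon ratio of zooplankton to phytoplankton. Then run each parameter set over the same contrasting years, using the form that fits. If that is the size-dependent one, include a among the perturbed parameters, since its value is still poorly known.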